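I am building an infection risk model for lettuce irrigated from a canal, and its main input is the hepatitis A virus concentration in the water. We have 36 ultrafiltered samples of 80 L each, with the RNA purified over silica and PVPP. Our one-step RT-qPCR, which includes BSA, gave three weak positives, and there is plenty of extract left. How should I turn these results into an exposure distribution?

Add T4 gene 32 protein at 25 ng/µL final, alongside 400 ng/µL non-acetylated BSA, and reassay the extracts and standards before fitting anything. Canal humics can pass through both cleanups, and BSA often leaves their inhibition nearly untouched. The added protein may win back five or more cycles, so your present numbers could understate exposure severalfold to over a hundredfold. It has not helped in every lab, so compare mixes using hepatitis A RNA spiked into extract and water. Check each sample that way, and treat negatives still delayed beyond two cycles as inconclusive in your model.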